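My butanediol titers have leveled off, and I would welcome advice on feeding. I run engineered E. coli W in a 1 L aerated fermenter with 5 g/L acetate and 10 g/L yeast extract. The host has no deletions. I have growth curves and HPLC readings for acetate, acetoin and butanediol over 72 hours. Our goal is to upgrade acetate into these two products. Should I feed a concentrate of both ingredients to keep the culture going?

Feeding both could raise your titer without converting more acetate, because the extract itself may supply nearly all your product. An acetate-free run will show how much, but getting real conversion takes a different medium.

Start again with buffered mineral salts, trace metals, 5 g/L acetate and one initial dose of 0.88 g/L aspartate. Include thiamine (4.5 mg/L), nicotinic acid (7.5), pantothenate (6.8), pyridoxine (1.75), riboflavin (0.53), biotin (0.075) and folate (0.05). Although your vessel is aerated, try a host lacking ldhA and adhE alongside your own.

After two passages in this medium, inoculate washed, exponentially growing cells at OD600 0.5. Maintain 30°C and pH 7, and feed only acetate, in pulses that restore 4 g/L.

Add the two products together, deduct the total from a matched acetate-free run, and divide by acetate consumed. A little under 0.1 g/g is realistic. The need for aspartate varies by strain, so first test several doses in flasks, including zero, with and without acetate. Use the lowest that maintains net production.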